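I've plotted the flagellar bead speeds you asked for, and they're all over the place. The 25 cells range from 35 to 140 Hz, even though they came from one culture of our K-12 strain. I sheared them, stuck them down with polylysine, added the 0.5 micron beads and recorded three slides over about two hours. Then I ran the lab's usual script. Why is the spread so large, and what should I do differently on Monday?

Most likely your motors are driving different loads, with some decline in cell energy on top. Shearing leaves stubs of different lengths, and beads attach at different radii, stick as doublets or rub on the cell. Motors also differ in stator number, so perhaps 20 percent scatter is ordinary, but fourfold deserves a look.

Your existing data should separate the causes. First plot speed against orbit radius and bead brightness. If the slow beads are unusually bright or have wide or irregular orbits, blame load. Then plot speed against time, colored by slide. A decline within each slide suggests oxygen depletion or polylysine stress, both of which lower the proton motive force, while a decline across slides suggests the cell suspension is aging. Finally, open the five slowest and five fastest traces. Jumps between steady levels suggest stator changes, whereas pauses and reversals may be dragging down the script's average, in which case use only steady counterclockwise stretches.

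On Monday, grow the cells in tryptone broth at 30 °C to an OD600 near 0.6, then shear and wash into motility buffer containing 10 mM lactate. Coat briefly with 0.01 percent polylysine and rinse thoroughly. Sonicate the beads before adding them, and accept only single beads with small, steady orbits, deciding before you see the speed. Use each slide for no more than 20 to 30 minutes, or flush it regularly with fresh buffer. Record about 30 seconds per cell at 1,000 frames per second or more, check that the script uses that rate, and note the time and stage temperature. Aim for about 30 cells, and remeasure the first one at the end of each slide. If it has slowed and fresh buffer revives it, oxygen was probably limiting.

If clean, stable beads still vary widely, restreak from a single motile colony, or try a cheY deletion with sticky filaments, which removes switching and simplifies attachment.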